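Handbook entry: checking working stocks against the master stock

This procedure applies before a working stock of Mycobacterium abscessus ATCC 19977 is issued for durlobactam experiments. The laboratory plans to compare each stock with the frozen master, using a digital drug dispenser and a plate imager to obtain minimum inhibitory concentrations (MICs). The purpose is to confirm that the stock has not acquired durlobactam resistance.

1. Use agar dilution for this check. A stock lacking PonA1 has an MIC over sixteen times the master's on five-day agar, yet stays within twofold in three-day 7H9 broth and would pass there.

2. Prepare 48-well plates of 7H10 agar with durlobactam doubling from 1 to at least 128 mg/L. Include drug-free wells to show that each culture grows.

3. Adjust stock and master to OD600 0.05 and spot 15 µL per well, so that their inocula are comparable.

4. Incubate at 37 °C and image on day five, the reading time to which the expected values apply.

5. Record the lowest concentration preventing visible growth, with the medium and day. Expect roughly 8 mg/L for the master, 32 to 64 for moderate resistance and above 128 for PonA1 loss.

6. Repeat any rise, because a single doubling is normal variation. Sequencing ponA1 is an optional follow-up, but resistance also occurs with that gene intact.

7. Apply our in-house limit: withhold any stock whose agar MIC is repeatably at least four times the master's, even if its broth MIC is normal.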